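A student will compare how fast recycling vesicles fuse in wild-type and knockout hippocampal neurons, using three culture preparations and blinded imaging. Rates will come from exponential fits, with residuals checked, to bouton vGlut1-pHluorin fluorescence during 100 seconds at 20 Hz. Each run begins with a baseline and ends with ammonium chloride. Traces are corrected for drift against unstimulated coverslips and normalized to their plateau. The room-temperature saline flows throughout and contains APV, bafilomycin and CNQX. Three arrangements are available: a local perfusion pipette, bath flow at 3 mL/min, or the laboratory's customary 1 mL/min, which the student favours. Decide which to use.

The three arrangements differ mainly in how quickly they replace the solution around a bouton. That matters when a solution change starts the process being timed. Here the 20 Hz train starts it, and the saline stays the same throughout the portion being fitted.

Could boutons near the inlet and outlet nevertheless experience different drug exposure? They could briefly during wash-in, but the drugs are in the running saline through baseline and stimulation, with no timed pulse to deliver. Bafilomycin blocks reacidification, so fluorescence accumulates as vesicles fuse for the first time, while APV and CNQX suppress recurrent activity. Faster delivery of the same concentrations adds little.

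Is the bath the same late in the train as early on? Active neurons release potassium, protons and transmitter, but a thin culture sits under a comparatively enormous volume of flowing saline. Changes within the synaptic cleft are governed chiefly by local diffusion and buffering, which tripling bath flow would hardly alter. Flow can also set the temperature in a heated chamber, and hence the fusion rate, but this saline is at room temperature.

The ammonium chloride will certainly arrive more slowly and less evenly at 1 mL/min. Does that reach the result? It comes after the fitted interval, and its rise time is not being measured. It reveals the total pool once it has equilibrated, so slower exchange costs only a short wait.

Nor need all boutons be alike. Differences in reporter expression and recycling pool size largely drop out on normalization to the plateau, while the residual checks can expose kinetics that one exponential describes poorly. Slow alkalinization under bafilomycin and other background drift are addressed by the unstimulated coverslips. None of these issues would be improved by changing the plumbing.

A local pipette would introduce dependence on tip position, and faster bath flow would consume three times the bafilomycin with more opportunity for movement. Neither buys a better rate estimate, so the student should use the customary 1 mL/min.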